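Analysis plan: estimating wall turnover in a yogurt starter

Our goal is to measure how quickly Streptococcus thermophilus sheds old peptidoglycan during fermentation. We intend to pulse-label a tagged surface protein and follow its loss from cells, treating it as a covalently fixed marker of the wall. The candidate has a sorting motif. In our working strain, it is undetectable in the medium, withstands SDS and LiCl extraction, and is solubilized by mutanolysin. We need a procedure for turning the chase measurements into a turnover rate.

Validate the marker against a sorting-motif mutant, or a strain with no sortases, before fitting any rate. The existing data establish only tight association. A trapped or strongly adsorbed protein can give the same pattern without sortase, and such a protein might leave or rebind the wall independently of peptidoglycan turnover. The frequency of this mimicry is not established, so our marker needs its own test.

1. We will culture the working strain, the mutant and a marker-free strain that checks detection specificity. Any sortase-null strain must lack every sortase in its genome.
2. We will retain the medium and prepare four parallel cell treatments. These are plain buffer, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (60 minutes, 42 °C), and mutanolysin with protease inhibitors in 0.5 M sucrose. The two washes cover different interactions.
3. We will equalize loading by the product of optical density and culture volume, and confirm that a known non-covalently bound protein washes off.
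4. We will inspect all fractions for displacement of the mutant's marker into the medium or washes. Displacement supports anchoring through the sortase pathway, even alongside substantial digest signal.
5. If the profiles are alike, attachment remains undecided. We will then assay purified walls after boiling in SDS, or search by mass spectrometry for the peptide joined to peptidoglycan. Without support, we will choose another marker.
6. With a supported marker, we will follow wall-associated label per volume of original culture, so that growth is not mistaken for loss. If the decline is exponential, we will fit S(t) = S(0) × exp(−kt) and report a half-life of ln(2)/k.

We will call k an apparent turnover rate, since proteolysis can also remove an anchored marker. The attachment will be described as motif-dependent or sortase-dependent when the mutant supports it, and as directly demonstrated only if we identify the bond chemically.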